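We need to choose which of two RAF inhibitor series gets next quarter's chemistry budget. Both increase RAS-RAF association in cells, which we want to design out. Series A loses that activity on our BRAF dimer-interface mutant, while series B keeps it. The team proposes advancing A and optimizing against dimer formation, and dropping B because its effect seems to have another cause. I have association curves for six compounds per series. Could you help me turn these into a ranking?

Your ranking depends on whether the mutant binds both series as well as wild type does. An interface change such as R509H can weaken one inhibitor class several-fold and leave another untouched. You could be allocating the budget according to affinity for an artificial mutant.

Commission tracer-displacement measurements for all twelve compounds on both purified domains first. Request a separate tracer Kd per protein, protein concentrations well below the IC50 values, and Ki = IC50 / (1 + [tracer]/tracer Kd). Retest weakened binders at correspondingly higher cellular doses, and collect matching dimerization BRET curves.

Give each compound a row showing raw amplitudes and mutant-to-wild-type ratios for Ki and both EC50 values. Assign a mechanism only where affinity is maintained and dimers are absent. Mark an A compound as confounded if it binds worse, unless both proteins are demonstrably saturated. Mark a B compound as inconclusive if it still induces dimers.

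For unresolved compounds, rank on wild-type association relative to the inhibition you want, and drop neither series because of the mutant.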